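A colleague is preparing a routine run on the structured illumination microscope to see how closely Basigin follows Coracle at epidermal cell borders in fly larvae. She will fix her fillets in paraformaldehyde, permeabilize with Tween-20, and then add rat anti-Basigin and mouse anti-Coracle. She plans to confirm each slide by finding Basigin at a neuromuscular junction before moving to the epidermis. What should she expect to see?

She may well find convincing junctions, crisp Coracle outlines and no epidermal Basigin. With this antibody, fixation ahead of the primary can leave the epidermis undetectable while junctions and sensory neurons label. Her slide check would then lend false authority to an empty channel. Higher resolution doesn't correct a labeling problem, and Tween-20 by itself does not restore the signal.

The important revision is the order. Unfixed fillets should sit in rat anti-Basigin, diluted 1:100 without detergent, for 15 minutes at room temperature. She should rinse them in PBS three times at 3-minute intervals and immediately fix for 18 minutes in 4% paraformaldehyde. Permeabilization, anti-Coracle and secondaries come afterward.

She can then expect label at epidermal borders and along dendrite segments that overlap Coracle. Its specificity isn't settled, and because clustering during live incubation is one possible explanation for the signal, she shouldn't assume that fine puncta are native structures. She should prepare live-labeled fillets for the session and judge each slide in the epidermis itself.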